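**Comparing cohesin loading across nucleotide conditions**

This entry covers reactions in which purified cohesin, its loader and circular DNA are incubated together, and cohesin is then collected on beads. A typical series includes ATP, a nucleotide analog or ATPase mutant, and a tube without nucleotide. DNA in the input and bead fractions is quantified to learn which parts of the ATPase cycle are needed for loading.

When hydrolysis is blocked, DNA becomes enclosed between the loader and Smc3 without entering the main ring. This intermediate survives cold salt and releases linearized DNA, so the standard controls mistake it for loading. Step 4 is what separates the two.

1. Stop with cold buffer containing 750 mM NaCl and capture at 4°C. Leave nucleotide and analog out of all later buffers so that the intermediate cannot re-form.
2. Wash cold for a few minutes each, once with 750 mM NaCl and three times with 500 mM, to remove electrostatically bound DNA.
3. Divide the beads equally. Keep one portion on ice in 500–750 mM NaCl to preserve both states.
4. **Hold the other portion in identical buffer at 32°C for 60 minutes.** This releases DNA from the intermediate while most completed complexes persist. Treat every condition alike, and do not assume a brief warming will do.
5. Save both supernatants for checking. Wash again in cold high salt, rinse in about 100 mM NaCl to lower the salt, and elute.
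6. Calculate completed loading as warm-retained DNA / (0.5 × total input), and compare it with the no-nucleotide background. List the iced value separately as total salt-resistant entrapment. Their difference only estimates the intermediate, because warming may also remove some loaded complexes.
7. Check that the ATP signal largely holds while the analog signal approaches background. Look for cohesin on the beads and intact DNA in the supernatant to exclude protein loss and nuclease damage.
8. Linearize the DNA on a duplicate warmed sample. Release now supports completed topological loading.
9. Run a time course for each new preparation, choosing a time when the analog signal has leveled off and the ATP signal remains. The stated condition rests on fission yeast proteins and is not an established optimum, so recalibrate for other species, mutants and analogs.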